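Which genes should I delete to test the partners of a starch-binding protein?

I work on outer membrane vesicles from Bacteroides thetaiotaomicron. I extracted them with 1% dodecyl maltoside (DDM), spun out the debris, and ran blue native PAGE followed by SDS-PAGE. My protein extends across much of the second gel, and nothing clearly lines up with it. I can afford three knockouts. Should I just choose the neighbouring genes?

Best answer: A shortlist made now could omit real partners, because smearing hides their alignment. Excess vesicle lipid may be responsible, and once solubilised it survives your spin.

Before adding dye, dilute the extract roughly tenfold in cold native buffer containing 0.5% DDM. Concentrate it to its starting volume on a 100 kDa ultrafilter, then repeat both dimensions. Support for this wash is limited, so include equal protein from unwashed extract. If compact spots now fall directly above or below your protein, identify them and choose your deletions from those.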